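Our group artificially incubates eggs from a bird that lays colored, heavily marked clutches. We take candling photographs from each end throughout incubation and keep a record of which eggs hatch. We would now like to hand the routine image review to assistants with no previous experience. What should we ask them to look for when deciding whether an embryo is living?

Ask them to judge the edge of the air cell, viewed from the blunt end. They should record a well-defined edge as probably living, an indistinct edge as probably dead or infertile, and an inadequate image as unreadable. Shell markings can mask the customary vessels and blood rings, so insisting on visible circulation inflates apparent deaths. The cue has had little testing across species. Use your hatched eggs to find the age at which it becomes reliable, and treat earlier blur as inconclusive. Discard nothing until a practiced candler has examined it.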